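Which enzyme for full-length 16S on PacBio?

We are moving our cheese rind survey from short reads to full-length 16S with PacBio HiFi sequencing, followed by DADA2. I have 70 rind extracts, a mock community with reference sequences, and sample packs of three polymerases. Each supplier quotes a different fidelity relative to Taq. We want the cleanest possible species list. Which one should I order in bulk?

Most people would buy the highest advertised fidelity, but that describes miscopied bases, which denoising mostly removes. It doesn't predict chimeras, which form when unfinished strands prime on related templates and often escape chimera callers. A more accurate enzyme can make several times more.

Amplify your mock with all three at your intended cycle number, since short-amplicon rankings may not transfer. Generate every two-parent chimera from the references, and count the percentage of reads at least three bases closer to a chimera than to any reference. Choose on that, denoised errors and yield.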